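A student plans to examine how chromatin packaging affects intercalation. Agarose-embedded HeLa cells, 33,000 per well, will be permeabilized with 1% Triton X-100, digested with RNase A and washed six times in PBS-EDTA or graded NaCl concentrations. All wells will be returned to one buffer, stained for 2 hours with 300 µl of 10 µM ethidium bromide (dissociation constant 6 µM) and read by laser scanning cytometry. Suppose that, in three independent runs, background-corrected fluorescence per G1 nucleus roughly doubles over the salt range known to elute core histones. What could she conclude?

Let's first ask whether histones could soak up enough dye that removing them simply frees more for DNA. We supply 3 nmol of ethidium per well. At 10 µM, with a dissociation constant of 6 µM, we fill about 63% of available sites. To halve that, free dye must fall to about 2.7 µM, so histones would have to capture over 2 nmol.

Our cells contain roughly 0.5 µg of DNA and a similar mass of histones, or about 40 pmol. Each histone would need to bind more than fifty ethidium molecules, which is implausible when both are positively charged. The DNA itself can take only about a tenth of the dye, so we stay in comfortable excess.

Could salt alter binding directly? It weakens ethidium binding when present, but we stain every well in the same buffer, so only lasting changes to the nuclei count.

She can therefore conclude that chromatin packaging restricts intercalation, with intact chromatin binding roughly half as much ethidium as extracted nuclei under these conditions, assuming similar brightness per bound molecule. Salt removes other proteins too, but the match to core histone elution makes nucleosomes the likeliest constraint.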